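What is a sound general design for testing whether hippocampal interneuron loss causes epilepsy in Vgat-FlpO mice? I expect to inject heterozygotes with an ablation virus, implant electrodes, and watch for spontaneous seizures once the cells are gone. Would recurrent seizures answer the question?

They would not settle it, because the animals may be epileptic before the cells go. If your colony is an affected one, expect about half of the heterozygotes to seize in a week of monitoring after injection and implantation alone. This is established for adults of one C57BL/6N colony with cortical electrodes, and it remains unexplained. Check your own.

Choose an ablation system that you can switch on well after surgery. Rest the mice for a fortnight, then obtain a week of continuous video-EEG before activating it. Leave some carrier littermates unablated after the same operation, and monitor them throughout, since one silent week doesn't clear an animal. Carry on through treatment and another four weeks, analyzing week by week.

Ordinary littermate controls will do for detecting the severe first-week clusters that follow widespread bilateral ablation, which dwarf the background. Your question concerns lasting epilepsy, however. Argue for causation when all baselines are seizure-free and only ablated mice go on seizing. When seizures were there first, compare changes from baseline between groups and argue for worsening at most.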